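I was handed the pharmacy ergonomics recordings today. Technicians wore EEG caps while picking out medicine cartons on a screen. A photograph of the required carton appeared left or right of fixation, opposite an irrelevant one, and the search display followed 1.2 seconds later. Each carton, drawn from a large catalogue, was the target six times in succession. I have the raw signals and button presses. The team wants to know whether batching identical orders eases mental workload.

Pictures of real objects tend to evoke a mostly negative waveform, whose late frontocentral portion gets smaller on repetition. That pushes voltage upward. If I borrowed the late positive component (LPC) label from work on simple shapes, I could end up telling the team that batching adds workload when a negativity had merely subsided.

I'll begin with an averaged-mastoid reference and a baseline covering the last 200 ms before the cue. Target sides can go together, but any practice trials with shapes must stay out, as their opposite trend could cancel the effect.

Then comes the decision everything hangs on. With repetitions collapsed, I'll draw separate Fz, Cz and Pz traces and a 475–700 ms map. If activity is positive and centroparietal, I have grounds for an LPC. If it is persistently negative and frontocentral, I'll treat it as a negative slow wave. I need the map because referencing affects polarity.

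Assuming the latter, I want one signed Cz mean over that interval per technician per repetition, with no peak picking or rectifying. I also need separate scores for the novelty-related N2 (Cz, 200–250 ms) and familiarity-related N400 (350–450 ms, sites from the collapsed map).

My repetition ANOVA gets a Greenhouse–Geisser correction. I can merge later presentations if trials are scarce, but never the first two. If the later average minus the first is positive, the slow wave has shrunk. Should it mirror the N400 in distribution and repetition pattern, I may just be seeing prolonged familiarity effects.

Before saying anything about memory, I'll look for better performance and declining contralateral delay activity (contralateral minus ipsilateral, PO7/8 and P7/8, 300–1000 ms). That ends before search and skips the 200–300 ms N2pc, which grows after first exposure. The frontal P170 may stay flat, so I won't depend on it to show long-term storage.

Support for this account is slim and the cause is unsettled. I'll keep the workload conclusion tentative.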